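An inducible promoter is meant to keep genes quiet until you want them. Yet a plasmid that imports benzoate and attaches it to coenzyme A can be impossible to clone in E. coli, even uninduced. Probably a trickle of expression, fed by traces in the medium, locks up the cell's small stock of that essential cofactor.

What carries over is that "off" usually means "less", and less can be plenty when something sensitive lies downstream. Now let's change fields.

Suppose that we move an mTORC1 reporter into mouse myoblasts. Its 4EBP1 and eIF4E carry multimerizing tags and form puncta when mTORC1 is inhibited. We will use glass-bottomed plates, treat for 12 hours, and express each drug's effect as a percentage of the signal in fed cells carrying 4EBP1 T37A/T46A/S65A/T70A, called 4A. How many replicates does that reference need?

Before counting wells, notice that our scale rests on something presumed silent. The four alanines are our uninduced promoter, any surviving regulation is the leak, and clustering is the sensitive process downstream. If mTORC1 still restrains the reference, our denominator is too small and every drug looks too effective. Replication would only make that error more precise.

In human cell lines, 4A can indeed gain puncta on inhibition, probably through additional regulated sites. Results are mixed across labs, and in myoblasts it is only a suspicion.

The cloner can add an enzyme to drain the product, but we need to remove the leak itself. Build a reference with all 4EBP1 serines and threonines changed to alanine. Compare it with 4A under vehicle and Torin1, starting at 50 nM for 12 hours and adjusting until wild type responds clearly. Score about 50 expression-matched cells in each of three replicates, and normalize only to a construct that is equally high under both treatments.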